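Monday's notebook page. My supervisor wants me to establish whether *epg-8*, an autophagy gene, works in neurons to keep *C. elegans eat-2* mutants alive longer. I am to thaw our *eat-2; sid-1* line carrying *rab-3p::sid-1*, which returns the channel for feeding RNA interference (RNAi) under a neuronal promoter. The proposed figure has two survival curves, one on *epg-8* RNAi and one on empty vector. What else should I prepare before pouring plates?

In these worms, *rab-3p::sid-1* opens the intestine to RNAi along with the neurons. Losing autophagy in the gut already takes about 10–20% off *eat-2* lifespan, so my two curves could separate without any neuronal contribution.

I need to thaw the unrescued parent and an RNAi-competent strain too. All three will hatch on intestinal *elt-2* RNAi and on empty vector, and I will compare growth. If the competent worms aren't stunted, I redo the RNAi. If the parent is, I replace the background. If my line is stunted and the parent isn't, I lose the neuron-only claim.

Suppose only the competent worms respond. When the leak starts is unsettled, so I will try silencing a fluorescent gut reporter at my assay ages, against the parent and with age-matched autofluorescence controls. That parent silences gut green fluorescent protein itself, so I need enough brightness left to detect extra loss.

I will also run *epg-8* lifespans in the parent and an intestinal RNAi strain. Until I exclude the gut, my figure legend will say "neurons, intestine or both."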